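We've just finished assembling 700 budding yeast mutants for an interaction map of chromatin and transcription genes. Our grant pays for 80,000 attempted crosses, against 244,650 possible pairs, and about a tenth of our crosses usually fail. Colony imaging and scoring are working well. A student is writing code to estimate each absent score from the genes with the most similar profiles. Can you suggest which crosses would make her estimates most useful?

Most people would start by sprinkling crosses randomly over the matrix. That is sensible when at least 60% gets measured, but after failures you'll have about 29%. Your student's code can judge two genes' similarity only through partners scored with both. For N genes at coverage f, sprinkling yields roughly Nf² such partners, or about 60 here. This shrinking overlap is the suspected reason a fully crossed panel can do better at 50% coverage or less.

Set aside 2,000 attempts, then find the largest m for which m(700 − m) + m(m − 1)/2 stays within 78,000. You get 122. Sample that many genes at random, resisting favorites, and mate each to every other mutant, panel members included. Even after failures, two genes should retain around 100 common partners.

Use the reserved attempts on random pairs with neither gene in the panel. Your student should assess accuracy on these without letting them enter her distances, features or training.

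Reports disagree, and the crossover is approximate. Before committing, have her simulate both designs repeatedly on a comparable dense yeast map at your coverage.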